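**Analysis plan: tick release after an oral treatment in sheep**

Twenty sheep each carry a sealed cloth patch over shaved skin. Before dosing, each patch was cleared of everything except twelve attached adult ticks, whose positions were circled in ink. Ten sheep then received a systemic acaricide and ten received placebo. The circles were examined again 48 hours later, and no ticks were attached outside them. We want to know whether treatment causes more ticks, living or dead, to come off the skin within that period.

The natural first step is to subtract each sheep's final attached count from its starting count, and that is the analysis we will use.

Subtraction goes wrong when it stands in for completed feeding by larvae, which are easily overlooked and may appear late enough to mask departures. Such work requires collecting replete larvae from each host. In these patches, every tick was a visible adult at a marked position, with no spare ticks to replace it. An empty circle therefore records exactly the event we are asking about.

For each sheep, we will calculate the proportion detached as (12 − number still attached) / 12. Dead ticks that remain anchored will count as attached. We will report the treated mean minus the placebo mean, with a 95% confidence interval based on ten sheep per group, and display all individual values.

The conclusion will concern detachment by 48 hours under patches. It will make no claim about tick mortality or completed blood meals.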